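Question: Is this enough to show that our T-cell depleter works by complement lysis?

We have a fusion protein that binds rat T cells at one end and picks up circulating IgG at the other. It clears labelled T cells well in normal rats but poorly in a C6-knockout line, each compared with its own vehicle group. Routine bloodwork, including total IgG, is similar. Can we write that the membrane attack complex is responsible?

Best answer: Not yet. Your protein borrows each rat's antibodies, and a lifelong knockout may have a different subclass mix despite similar totals. That alone could produce the whole difference.

Give both lines the same batch of polyclonal IgG before challenge, including vehicle animals, after piloting the dose and confirming that your protein binds it. Within each line, calculate 1 − (treated recovery / mean vehicle recovery), then put a confidence interval on the difference. If the gap survives, a direct role for C6 is more plausible. If it closes, C6 isn't required when suitable IgG is available.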